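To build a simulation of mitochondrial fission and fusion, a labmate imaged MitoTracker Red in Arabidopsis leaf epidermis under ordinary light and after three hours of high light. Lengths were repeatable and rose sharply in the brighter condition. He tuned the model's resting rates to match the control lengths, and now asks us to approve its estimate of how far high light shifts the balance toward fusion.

Refit the model to lengths from unstained plants expressing a mitochondrial fluorescent protein before approving that estimate. The dye can inflate length repeatably, which would make the fitted resting state favor fusion too much. Image reporter epidermis under both light regimes, segment identically, and use each group's average of plant medians as the new target. Do not simply subtract a guessed correction, since evidence on the error's size is slim. His strong response between identically stained groups still supports elongation under high light, but its magnitude and the fitted rates need reporter data.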